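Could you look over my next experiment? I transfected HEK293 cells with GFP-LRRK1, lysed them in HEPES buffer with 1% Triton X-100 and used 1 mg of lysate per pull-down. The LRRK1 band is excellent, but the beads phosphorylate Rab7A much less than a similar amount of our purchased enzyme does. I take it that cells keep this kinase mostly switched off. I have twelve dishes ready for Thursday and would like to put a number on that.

Switch to 0.3% (w/v) CHAPS before drawing that conclusion. Triton gives just this pattern, with plenty of LRRK1 on the beads and little activity. CHAPS should recover a similar amount while bringing activity closer to your purchased enzyme. You could use 1% digitonin, but it costs more.

This effect has not been widely tested, so use Thursday to measure it. Starve all twelve dishes of serum overnight, then give half 160 nM PMA for 30 minutes and half vehicle. Within each group, lyse three in CHAPS and three in Triton. Leave Triton out of every wash.

Give the beads 30 minutes at 30 °C with 1 mM ATP, 10 mM magnesium acetate and 1 µM Rab7A. Include your purchased enzyme and, for background, kinase-inactive LRRK1. Divide phospho-Ser72 by total Rab7A, then by the LRRK1 signal. Estimate resting activity from the vehicle-treated CHAPS samples, and look for around sevenfold activation with PMA.

Keep your Triton buffer for blotting endogenous phospho-Rab7A. Both gentler detergents extract about half as much Rab7A, so weaker lysate bands would not mean weaker signaling.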